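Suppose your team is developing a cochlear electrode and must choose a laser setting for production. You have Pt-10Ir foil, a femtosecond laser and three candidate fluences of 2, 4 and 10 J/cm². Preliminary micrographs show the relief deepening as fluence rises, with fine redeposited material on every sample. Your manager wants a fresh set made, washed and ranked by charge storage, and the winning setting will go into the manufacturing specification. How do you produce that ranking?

The decision that matters most is the wash. Skip it, and you reward nanoparticles that detach during cycling. Sonicate in ethanol for just a minute, and your highest-fluence pillars can shed pieces as large as 5–10 µm. They still look splendid, so you blame the laser setting for the lost charge storage. Choose a CO₂-snow jet, which stabilizes about equally well, breaks off smaller pieces, up to 2–4 µm, and generally leaves more performance.

First, fix the foil in place and direct the nozzle at the laser spot, about 30° to the stage.

Second, decide when to spray. At 2–4 J/cm², texture a segment and spray afterward. At 10, also try spraying while lasing, which can perform better there. That smooths one side of the pillars and costs roughly a sixth of the fluence, so measure the energy getting through the jet.

Third, tune distance and duration. Image the same sites before and after at 1,000×, 5,000× and 20,000×, measure missing features, and take the mildest spray that clears the nanoparticles. For simultaneous spraying, compare separate parts.

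Fourth, cycle at least three electrodes per condition, uncleaned controls included, 45 times in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl.

Fifth, reconstruct heights from SEM pairs at 0° and 15°, before and after cycling. Root-mean-square height and developed area ratio, meaning true over projected area minus one, should shift far less than in controls. The deepest textures reconstruct unreliably, so compare their images directly. Gray patches may just be salt.

Finally, rank the stable surfaces by one cycle's ∫|I|dt over geometric area, and by Randles-fit capacitance per area. Impedance at 1 kHz hardly distinguishes cleaning methods.

This advice rests on brief saline testing of one alloy, and the cleaning penalty varies with fluence, so check it at each setting.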